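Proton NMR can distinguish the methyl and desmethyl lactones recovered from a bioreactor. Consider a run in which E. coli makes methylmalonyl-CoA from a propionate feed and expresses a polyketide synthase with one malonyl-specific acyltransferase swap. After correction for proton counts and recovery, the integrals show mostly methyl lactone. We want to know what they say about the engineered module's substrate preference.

The corrected integrals count molecules, each formed after two substrates competed for one module. Let M be the malonyl-CoA concentration and P the methylmalonyl-CoA concentration. Desmethyl product forms at a rate proportional to aM, and methyl product at a rate proportional to bP, where a and b are effective specificity constants. For roughly steady pools, division gives the working model

R = desmethyl/methyl ≈ S × M/P, with S = a/b.

Reading R as S therefore assumes equal pools. Yet propionate raises P, while regulation and fatty acid synthesis hold M down. Algebraically, a tenfold malonyl preference facing a two-hundredfold supply disadvantage gives R = 1/20.

One spectrum cannot resolve both unknowns, so M must be changed. Express MatC and MatB to import and activate malonate. Holding propionate at 20 mM, run this host and its parent with and without 20 mM neutralized sodium malonate. R can rise upwards of a hundredfold, although the size is not established for every domain. Use an internal standard to confirm that desmethyl titre rises, and judge suitability from the supplemented run. If R stays flat, measure M before faulting the module.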